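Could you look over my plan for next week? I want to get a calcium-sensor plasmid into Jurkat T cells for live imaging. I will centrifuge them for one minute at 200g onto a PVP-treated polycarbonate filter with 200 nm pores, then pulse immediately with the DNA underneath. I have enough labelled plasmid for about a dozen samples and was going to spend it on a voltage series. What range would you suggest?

Spend those samples on the surface first. Even after centrifugation, cells may seal poorly on PVP-treated polycarbonate, making every voltage look disappointing. Have some filters coated with around 12 nm of alumina by atomic layer deposition at 90 °C. Compare both types in triplicate, pulsing immediately at one setting, and use the remaining samples for unpulsed controls and later tuning. Read uptake straight afterwards. Alumina greatly improves delivery in INS-1 cells, probably through faster attachment, but Jurkat cells adhere weakly, so the gain needs confirming. Tune voltage on whichever surface wins.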